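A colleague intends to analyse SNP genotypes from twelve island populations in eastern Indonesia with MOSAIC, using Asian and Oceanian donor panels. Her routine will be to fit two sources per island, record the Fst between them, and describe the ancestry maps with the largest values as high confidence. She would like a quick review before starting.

Grade the maps on expected accuracy, E[r²], alongside Rst, and drop the rule that a large source Fst earns confidence. Among MOSAIC fits to real people, more divergent inferred sources bring essentially no gain in expected accuracy. Rst does predict it, though loosely, and captures how unevenly the donors are related to the two sources. For each panel, take its Fst to each source, square the difference, and divide by the mean of those two values. The average over panels is Rst. With that change to the grading, she should go ahead.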